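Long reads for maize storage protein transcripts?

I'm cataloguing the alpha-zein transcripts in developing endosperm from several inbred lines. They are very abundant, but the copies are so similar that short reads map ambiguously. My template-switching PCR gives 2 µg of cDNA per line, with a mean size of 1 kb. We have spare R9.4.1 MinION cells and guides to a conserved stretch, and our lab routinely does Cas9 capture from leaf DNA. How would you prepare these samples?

Amplified cDNA has far more ends per microgram than genomic DNA, and each keeps its 3′ hydroxyl after dephosphorylation. Using 3 × µg ÷ kb, yours comes to about 6 pmol. Adapters seem to attach there by just one strand, so the leaf protocol would probably leave a majority of pores showing adapter, however well you wash.

The main fix is to terminate those ends at the outset. Set up 50 µL in transferase buffer with your 2 µg, 0.1 mM ddGTP, 0.25 mM CoCl₂ and 20 U terminal transferase. Hold at 37 °C for two hours and 75 °C for 20 minutes, then clean on beads.

Do your phosphatase treatment, inactivation and cutting as normal. Before tailing and ligation, strip off Cas9 with a thermolabile protease and heat-kill the protease. Freeing the covered ends gives something like four times as much data.

Support so far comes only from abundant human repeats, so try one inbred first. Adapter should be scarce during the first half hour, and reads should extend both ways from the cuts.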